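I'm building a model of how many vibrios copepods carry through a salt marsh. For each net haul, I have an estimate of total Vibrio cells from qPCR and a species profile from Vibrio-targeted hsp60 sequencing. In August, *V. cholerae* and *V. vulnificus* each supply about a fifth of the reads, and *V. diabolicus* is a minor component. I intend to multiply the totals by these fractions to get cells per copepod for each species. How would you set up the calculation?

Those fractions emerge from extraction and PCR, which do not treat all species equally. *V. cholerae* and *V. vulnificus* are likely to come out too high, perhaps because both chromosomes carry hsp60 and perhaps because the primers favor them. Your multiplication could roughly double their August loads while understating *V. diabolicus* severalfold. An accurate total cannot repair that split.

I would calibrate before modeling. Make sure your reference includes both gene copies, and pool their reads by species. Then obtain counted cells of your main species, prepare one balanced and several skewed mixtures, and treat them exactly like the copepod samples from extraction onward.

In the balanced mixture, divide each species' read fraction by its cell fraction. Divide your haul fractions by those factors, rescale them to sum to one, and only then multiply by the qPCR total. Give uncalibrated species a range of factors.

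Finally, see how closely this recovers the skewed mixtures, and carry the leftover error into your model. Don't substitute my rough twofold figure, which is only lightly tested and may not hold for your assay.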